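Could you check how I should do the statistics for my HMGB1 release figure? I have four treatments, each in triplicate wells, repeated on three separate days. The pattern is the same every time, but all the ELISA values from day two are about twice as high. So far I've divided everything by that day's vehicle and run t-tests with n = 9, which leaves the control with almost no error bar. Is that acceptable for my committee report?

Not as it stands, but you can fix it without new experiments. Your n is 3, because wells within a day are technical replicates, and counting nine overstates your confidence. Dividing by vehicle also hides the control's day-to-day variation.

Go back to the raw concentrations, average each triplicate and log-transform those twelve means. Run a repeated-measures one-way ANOVA matched by day, followed by Dunnett's test against vehicle. In Prism, use a column table with one row per day and one column per treatment, assuming sphericity. In R, the equivalent model is log(value) ~ treatment + day. On a log scale, day two's doubling becomes a constant offset that the matching removes. Use Tukey's test instead if you need every pairwise comparison.

Plot the three daily means per treatment on a log axis, with a different symbol for each day, and report fold changes with 95% confidence intervals by back-transforming the differences. The legend can read, "Three independent experiments, each in triplicate; log-transformed means were compared by repeated-measures ANOVA with Dunnett's test."

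Keep day two, provided its readings fell within the standard curve. If a comparison loses significance, show the effect size and its consistency across days, which is perfectly respectable for a committee report.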